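Catalase is added to honey to measure how much of its antibacterial action comes from peroxide, which the enzyme destroys. However, it can also weaken the action of methylglyoxal, another antibacterial ingredient. Crediting all the lost activity to peroxide then exaggerates its share.

Clodronate liposomes are injected into a mouse's abdomen to learn what the local macrophages do. They also reach the blood and kill most liver macrophages, so the abdominal cells may be credited with the liver's work. Both tools remove two contributors while the experimenter counts one.

**Exercise**

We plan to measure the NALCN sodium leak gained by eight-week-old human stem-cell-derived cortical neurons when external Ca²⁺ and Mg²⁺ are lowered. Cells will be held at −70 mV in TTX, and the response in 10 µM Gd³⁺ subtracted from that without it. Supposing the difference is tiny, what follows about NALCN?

**Solution**

Very little follows, because subtraction collects everything a treatment removes. Gd³⁺ corresponds to catalase or clodronate, and NALCN to peroxide or abdominal macrophages. The uncounted contributor may be a voltage-dependent, Gd³⁺-sensitive outward current, which low divalents seem to recruit in primary neocortical cultures. Unlike methylglyoxal, it opposes the target, so if these cells have it, NALCN will be underestimated.

To find out, repeat the subtraction at 10 mV intervals from −100 to −50 mV. A straight line heading for zero near 0 mV supports the original measurement, whereas a much more negative reversal signals contamination. If so, use the current at −100 mV, where interference should be least, and scale by driving force, 70/100. The answer is approximate and sets no ceiling. It assumes an ohmic channel, and will be too small if hyperpolarization reduces NALCN's conductance, as it can in cell lines.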